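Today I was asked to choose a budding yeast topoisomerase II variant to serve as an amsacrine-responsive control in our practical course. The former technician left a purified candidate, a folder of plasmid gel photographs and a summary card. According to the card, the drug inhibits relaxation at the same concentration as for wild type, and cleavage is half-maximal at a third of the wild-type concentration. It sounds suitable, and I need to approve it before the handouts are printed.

I cannot approve it from the card. Half of a tiny maximum is still very little cleavage, and catalysis can be inhibited with few complexes trapped, so a resistant enzyme could give these numbers.

I will check the gels for saturation, matched amounts and comparable drug-free activity, then measure linear plasmid as a percentage of input. For each enzyme I will subtract its drug-free baseline from its plateau, then take the variant-to-wild-type ratio across replicates. Near one, with potency retained, means sensitive. A collapsed ratio supports resistance, and I would need another control.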